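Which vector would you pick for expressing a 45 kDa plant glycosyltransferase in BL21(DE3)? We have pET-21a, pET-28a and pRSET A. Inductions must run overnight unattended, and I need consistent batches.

I'd pick pET-28a. Kanamycin selection lasts through an overnight induction, whereas the other two rely on ampicillin, which is destroyed within hours and lets plasmid-free cells take over. Its T7lac promoter and lacI also limit leaky expression. pET-21a is a reasonable second choice, but high-copy, leaky pRSET A is the least likely to give consistent batches.

I'd start with these conditions:

- Use the cleavable N-terminal His tag, since the C-terminus can always be tried later.
- Grow a starter from a fresh transformation with 50 µg/mL kanamycin and 0.5% glucose, then dilute 1:100 into LB with kanamycin.
- Grow at 37 °C to an OD600 of about 0.6, cool to 18 °C, and add 0.1 to 0.2 mM IPTG.
- Harvest after a fixed 16 to 18 hours, and compare soluble and insoluble fractions on a gel.

Autoinduction medium is a good alternative if catching the right OD is awkward. Use at least 100 µg/mL kanamycin there, because it works less well in rich, high-phosphate media.

If the protein is mostly insoluble, try an MBP or SUMO fusion, and if there is little at all, try Rosetta 2(DE3) or a codon-optimised gene. Check for a membrane anchor before cloning, too. Cytosolic plant glycosyltransferases often express well, but Golgi enzymes usually need the anchor removed and may need a eukaryotic host.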